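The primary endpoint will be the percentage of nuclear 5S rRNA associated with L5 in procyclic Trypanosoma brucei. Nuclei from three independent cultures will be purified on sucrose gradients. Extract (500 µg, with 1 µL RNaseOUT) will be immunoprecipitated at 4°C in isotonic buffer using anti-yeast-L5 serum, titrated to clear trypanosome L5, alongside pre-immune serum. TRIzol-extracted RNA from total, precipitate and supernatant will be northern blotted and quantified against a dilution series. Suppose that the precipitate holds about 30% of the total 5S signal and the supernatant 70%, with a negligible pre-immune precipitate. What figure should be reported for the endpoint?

I first want to know whether the 70% in the supernatant really lacks L5. Incomplete capture would be an obvious worry with an antiserum against the yeast protein, but it has been titrated to clear trypanosome L5. That leaves little room for a large uncaptured pool. The negligible pre-immune precipitate argues against nonspecific binding, and the two fractions add up to the total, so substantial RNA loss is unlikely too.

Next I wonder whether complexes could come apart during the immunoprecipitation. They are not crosslinked, and released RNA would look just like RNA that was never bound. For the true figure to be 60%, though, half the complexes would have to dissociate, and for it to be 90%, two thirds would. L5 binds 5S rRNA through an extensive interface, forming a stable particle, and cold isotonic buffer favours its survival. There is no high-salt or denaturing step before the fractions are separated. RNA lost in the washes would also show up as a shortfall in recovery, and I see none. Release during the incubation would escape that check, so I can't exclude a modest underestimate, but nothing here suggests losses on the scale needed to change the picture.

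I would report that about 30% of nuclear 5S rRNA is associated with L5, as measured by co-immunoprecipitation from nuclear extract. I would calculate it as precipitate divided by total for each culture, using the dilution series, and give the mean and spread of the three values.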